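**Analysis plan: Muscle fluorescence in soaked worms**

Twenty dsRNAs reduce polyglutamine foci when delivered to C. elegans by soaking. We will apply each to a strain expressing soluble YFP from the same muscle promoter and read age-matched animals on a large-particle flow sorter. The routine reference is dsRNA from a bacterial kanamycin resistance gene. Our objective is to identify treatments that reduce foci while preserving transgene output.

**Reference qualification.** This analysis will precede all candidate scoring. A foreign dsRNA might silence a worm gene that supports expression, in which case candidates matching it would be equally impaired. Evidence is slight and comes from fly cells, so we will test the possibility directly.

Each independent soaking will include buffer alone, the kanamycin resistance fragment and an unrelated dsRNA at equal concentration. We will check both strands of each for 19-nucleotide matches to worm transcripts. For each control, we will estimate c, its mean fluorescence per animal divided by that of buffer-soaked animals, with a confidence interval across soakings.

**Decision rules.** Values near one, well inside our tolerance, will permit ordinary scoring. Equally reduced values will suggest a general response to dsRNA, and we will retain concentration-matched references. A control that is low by itself will be retired. Candidate ratios based on it will be multiplied by c provisionally, and retained candidates will be reassayed in both strains.

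**Reporting.** We will claim preserved output only where the call holds against either qualified reference.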